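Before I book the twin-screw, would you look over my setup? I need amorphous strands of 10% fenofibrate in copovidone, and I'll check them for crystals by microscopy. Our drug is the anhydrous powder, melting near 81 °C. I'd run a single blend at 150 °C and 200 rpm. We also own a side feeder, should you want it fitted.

Leave the side feeder on the shelf. Late addition earns its place with a hydrate such as carbamazepine dihydrate, which can dissolve into a cool melt but, in practitioners' experience, loses that advantage in a premix. Your anhydrous fenofibrate will be liquid long before it reaches 150 °C. It withstands that temperature and mixes with copovidone at this loading, so none of the starting crystals will survive, wherever they enter. Blend the powders thoroughly, feed them at the main hopper, and carry out your normal crystal and impurity checks.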